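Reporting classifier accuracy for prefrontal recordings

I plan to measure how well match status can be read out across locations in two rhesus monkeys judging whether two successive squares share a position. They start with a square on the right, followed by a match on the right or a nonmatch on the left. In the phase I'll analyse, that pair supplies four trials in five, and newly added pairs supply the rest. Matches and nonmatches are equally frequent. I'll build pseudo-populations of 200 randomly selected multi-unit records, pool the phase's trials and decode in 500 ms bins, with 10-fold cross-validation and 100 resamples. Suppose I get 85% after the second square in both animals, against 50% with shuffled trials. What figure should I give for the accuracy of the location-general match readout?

Start by working out what a decoder could score with no match information at all. In four trials out of five, match means that the second square is on the right and nonmatch means that it is on the left. Prefrontal neurons are often spatially tuned, and 200 multi-unit records over 500 ms should distinguish opposite hemifields almost perfectly.

A decoder reading only position could then get those 80% of trials right and guess on the other 20%, giving 0.8 × 100% + 0.2 × 50% = 90%. With roughly 94% accuracy on the original pair and chance on the rest, it would give exactly your 85%. Even if the added pairs reversed the mapping and it got every one wrong, it could reach 80%. Your result sits within the range that position alone can produce.

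The controls don't separate these explanations. Shuffling destroys the link between position and label along with any match signal, so it gives 50% either way. Cross-validation puts the same dominant pair in the training and test folds, and resampling or a second monkey reproduces the same imbalance. A real match signal may be present, but pooled accuracy has little room to show it, since only the added fifth of trials can reveal it.

You don't yet have a figure for location-general readout. The 85% can be reported only as pooled decoding in a set where match status is confounded with position. To get the figure you want, train on some location pairs and test on others, choosing them so that neither square's position predicts the label, ideally with each position appearing equally as match and nonmatch. Report that balanced accuracy against shuffles within position. The rarer pairs will limit you, since 200 trials supply only about 40 of them. If they are too few, or don't cross position with match status, use a later phase with balanced locations.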